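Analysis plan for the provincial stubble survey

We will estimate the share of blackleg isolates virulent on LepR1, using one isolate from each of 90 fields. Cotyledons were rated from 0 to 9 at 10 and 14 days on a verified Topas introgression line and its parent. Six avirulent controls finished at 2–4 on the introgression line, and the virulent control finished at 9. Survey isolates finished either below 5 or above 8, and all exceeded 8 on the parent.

We will classify isolates directly from the existing ratings, counting those near the parent's score as virulent and those clearly restricted as avirulent. Retesting would be necessary if the gene sat in a weak or unvalidated background, where certain avirulent isolates can cause severe disease even while a control passes. Here it sits in Topas, and the control panel confirms strong expression, so no further host is required. We will divide the virulent count by 90 and report a 95% binomial confidence interval, describing the result as virulence frequency in cotyledon tests.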